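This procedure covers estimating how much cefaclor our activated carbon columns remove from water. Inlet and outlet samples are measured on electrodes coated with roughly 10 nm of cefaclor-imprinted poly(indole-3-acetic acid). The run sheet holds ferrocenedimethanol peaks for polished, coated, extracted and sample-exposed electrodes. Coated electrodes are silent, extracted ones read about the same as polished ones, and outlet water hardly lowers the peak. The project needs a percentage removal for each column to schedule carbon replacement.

1. Withhold the removal figures. The extracted film barely impedes ferrocenedimethanol, so even contaminated water could look clean. Silence before extraction is no reassurance, because extraction thins and opens the coating.
2. Remeasure with 10 mM ferricyanide in phosphate buffer, pH 7.4. Accept the smaller baseline, since binding shows only with a probe that the emptied film still obstructs.
3. Confirm that extraction raises the peak substantially while leaving it clearly below the polished value. This probe choice has little testing across templates, and full recovery would suggest a wrong probe or damaged film.
4. Record that peak as I₀, rinse, stir in probe-free sample for about 30 minutes, rinse identically and record I. Use a new film each time, because re-extraction can make responses erratic.
5. Calibrate (I₀ − I)/I₀ against log concentration, starting with 10–1000 nM. Include non-imprinted films, blanks and spiked outlet water, because fouling also lowers current.
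6. Convert responses to concentrations, correct for dilution and report 100 × (1 − outlet/inlet). For outlets below the validated range, give only a minimum removal.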